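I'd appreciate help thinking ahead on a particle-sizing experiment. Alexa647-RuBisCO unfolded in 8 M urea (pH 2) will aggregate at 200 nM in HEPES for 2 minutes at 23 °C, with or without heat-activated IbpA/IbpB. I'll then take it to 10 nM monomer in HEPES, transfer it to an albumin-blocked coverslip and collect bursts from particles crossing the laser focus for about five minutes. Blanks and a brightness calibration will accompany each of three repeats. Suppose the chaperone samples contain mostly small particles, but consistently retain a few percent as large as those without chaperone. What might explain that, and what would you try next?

I'll follow the RuBisCO from its stock. Acid urea should leave few existing aggregates, but on entering HEPES, each chain can meet either a chaperone or another chain. RuBisCO is briefly concentrated where it is injected, so some could form large particles before IbpA/IbpB captures them.

Could those particles arise after dilution instead? Going to 10 nM cuts each particle's collision rate twentyfold, so five minutes adds roughly the equivalent of 15 seconds at 200 nM. That is too little to turn protected particles into full-sized ones. These aggregates should also dissociate slowly, and comparing the first and last minutes of each record would reveal drift.

Losses to tubes and blocked glass could change the counts but would hardly create large particles, while the blanks cover fluorescent debris. At detection, free monomers may be missed and unlabelled chaperone is invisible, so I can't tell whether the large particles are coated. A few percent by number could also hold much of the RuBisCO.

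My likeliest explanation is a real subpopulation that outran chaperone capture. I'd next titrate IbpA/IbpB upward, perhaps twofold, fivefold and tenfold at fixed RuBisCO, mixing rapidly into the activated chaperone. I expect the tail to shrink. If it persists, I'd label a chaperone in a second colour to distinguish bare aggregates from large coated complexes.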